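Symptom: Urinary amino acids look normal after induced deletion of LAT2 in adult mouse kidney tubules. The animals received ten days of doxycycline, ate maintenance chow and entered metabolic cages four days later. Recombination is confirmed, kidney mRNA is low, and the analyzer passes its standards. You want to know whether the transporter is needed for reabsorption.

The protein may still be working, since stable tubular transporters can outlive their transcripts by weeks, particularly in cortex. Repeat with collection on days 35–36 and a doxycycline booster on days 28–30. From day 28, compare isocaloric 40% and 18% casein, because ordinary intake can leave a defect hidden. Immunoblot membranes from cortex separately from medulla, and interpret the urine only when normalized cortical signal is around a tenth of control. This timing is borrowed from a single transporter, so confirm yours with blots at two, four and five weeks.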